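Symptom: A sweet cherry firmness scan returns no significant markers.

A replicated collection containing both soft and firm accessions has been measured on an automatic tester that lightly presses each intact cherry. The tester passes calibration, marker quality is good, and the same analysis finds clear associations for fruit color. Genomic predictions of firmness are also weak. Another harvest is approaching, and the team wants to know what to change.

Possible cause: These readings are produced by deforming skin and flesh together, in fruit that also differ in size and turgor. Even a well-calibrated tester may therefore dilute the inherited differences in each tissue. The mechanism is unconfirmed, and the modest evidence for lost signal comes from strawberry.

Remedy: At the next harvest, adopt separate hand grades for skin strength and flesh firmness as your main phenotypes. Train graders as a group on 1 to 9 scales, rubbing for skin and gently squeezing for flesh. Grade ripe cherries on picking day, after any machine readings, and record grader and date. Fit each trait with accession fixed and grader and date random, then rescan using replication-weighted adjusted means.

Verification: For grades and machine alike, calculate H² = Vg/(Vg + Ve/r) from accession variance Vg, residual variance Ve and r replicates. Measure how well genomic predictions correlate with withheld means in about 100 random 80:20 splits. Return to the tester alone only if it matches the grades on both criteria. Agreement between grades and readings is not enough.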